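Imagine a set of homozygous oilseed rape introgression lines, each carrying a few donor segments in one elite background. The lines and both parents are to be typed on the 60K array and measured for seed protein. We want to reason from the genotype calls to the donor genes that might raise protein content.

Score runs of failed markers as present or absent before comparing alleles. The logic starts with probes needing a target. If an A duplicate replaces the donor's C segment, C-specific probes fail together in every line inheriting it. Yet one SNP there can still call cleanly, as is known at one locus in doubled haploids, so check for that here.

Replacement also changes C:A copy numbers from 2:2 to 0:4, predicting relative read depths of zero and two. If donor depths match and sequenced junctions confirm the exchange, investigate both gene loss and extra dosage.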